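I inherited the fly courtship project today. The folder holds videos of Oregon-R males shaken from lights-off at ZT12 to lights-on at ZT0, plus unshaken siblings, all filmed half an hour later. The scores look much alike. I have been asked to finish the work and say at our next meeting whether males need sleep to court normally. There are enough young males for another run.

I can't answer yet, since that overnight schedule normally spares courtship. Sliding it to ZT16-ZT4 should reduce courtship, and 16 hours should hit hard, though I need to pilot that in our stock.

I'll use ZT12-ZT4 at 15 seconds per minute. Could the battering alone explain a drop? To check, I'll give siblings the same 240 shaking minutes within ZT20-ZT4, at 30 seconds per minute, leaving neither group extra recovery time. I'll test both with unshaken males at ZT4.5. Much better courtship after the compressed schedule would point to prolonged sleep loss.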